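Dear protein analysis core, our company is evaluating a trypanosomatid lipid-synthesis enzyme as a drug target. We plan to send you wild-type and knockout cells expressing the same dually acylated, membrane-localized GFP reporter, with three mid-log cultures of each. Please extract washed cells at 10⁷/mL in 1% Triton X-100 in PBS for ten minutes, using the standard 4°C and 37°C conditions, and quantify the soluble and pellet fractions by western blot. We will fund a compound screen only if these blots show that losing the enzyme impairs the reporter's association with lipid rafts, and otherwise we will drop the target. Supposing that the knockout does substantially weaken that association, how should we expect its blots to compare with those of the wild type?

My first expectation is that the wild-type reporter will be substantially in the pellet at 4°C and mostly soluble at 37°C, with the knockout shifting toward the soluble fraction in the cold. But since you would drop the target without that shift, I need to ask whether a real weakening must produce it.

I doubt that it must. Chilling promotes lipid ordering, and Triton can itself encourage ordered domains. A knockout membrane containing precursor or substitute lipids might hold the reporter poorly at growth temperature yet become detergent resistant at 4°C. At 37°C, both strains could be almost completely solubilized. One condition would then be too permissive and the other too harsh, and three cultures would simply reproduce the same uninformative result.

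Could something else conceal the effect? Insufficient detergent seems unlikely with 1% Triton at this cell density. Unequal expression is handled by calculating the pellet's share of the total, and matched mid-log cultures limit growth-stage differences. Cytoskeletal trapping or aggregation could retain the reporter, but should show up as material that stays insoluble at 37°C.

I also wonder what a positive result would prove. A reporter that lost an acyl chain or failed to reach the membrane would become more soluble too, and using the same construct does not exclude that.

So I expect that a true weakening could leave the two sets of blots looking much alike, with substantial pellets at 4°C and little at 37°C. A smaller knockout pellet in the cold is possible, and I cannot confidently say which outcome you will get without knowing the lipid changes. I am confident that matching blots would not justify dropping the target.

I would add intermediate extractions at 15, 22 and 28°C, where I would expect the knockout to release the reporter at a lower temperature, and base the decision on that curve. I would also confirm by microscopy that the knockout reporter remains at the membrane.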